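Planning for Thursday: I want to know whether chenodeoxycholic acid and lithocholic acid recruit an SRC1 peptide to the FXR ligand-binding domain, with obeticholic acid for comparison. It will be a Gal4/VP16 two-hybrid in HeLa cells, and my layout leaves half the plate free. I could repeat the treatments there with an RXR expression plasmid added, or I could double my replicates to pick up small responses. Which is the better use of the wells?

The RXR arm is the better use. Extra replicates are tempting, since Gal4 puts the complex on the promoter and FXR seems to have no need of its usual partner. But with this pair in HeLa cells and no added RXR, I should expect a weak response to obeticholic acid and none to the other two. With RXR, all three give a signal at 10 μM. More replicates would just make me more confident in a misleading negative.

So what goes on the plate? For 96 wells, I need 50 ng pG5luc per well, plus 5 ng each of Gal4–SRC1 and VP16–FXR. I must check the map of the RXR plasmid, because it should have neither Gal4 nor VP16 attached. The 5 ng starting dose is a guess carried over from transactivation assays, so I'll bracket it and settle on the least that works. Empty vector will bring every well to the same total DNA.

Both halves get vehicle and each of the three bile acids at 10 μM. I'll also reserve wells for RXR with empty VP16 in place of VP16–FXR, treated the same way. If those light up just as much, I can't attribute the response to my FXR construct.

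When I analyze it, I'll look at the vehicle values before dividing by them. Should RXR move the baseline, fold changes alone could give me the wrong impression.

I also need to word the result properly. RXR could be helping FXR bind ligand or peptide, or it could be holding the peptide itself, and this plate won't tell me which. My legend will say "SRC1 recruitment in the presence of RXR."

The spare half goes to RXR, then. If the natural bile acids give FXR-dependent signals only there, I'll keep that RXR dose unchanged for the rest of the ligand comparison.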